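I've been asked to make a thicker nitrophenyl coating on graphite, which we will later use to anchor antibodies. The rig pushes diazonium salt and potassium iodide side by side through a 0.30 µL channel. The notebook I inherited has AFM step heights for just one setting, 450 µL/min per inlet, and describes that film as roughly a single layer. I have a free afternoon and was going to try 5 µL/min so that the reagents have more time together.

Jumping to that flow could give me another monolayer where I expected multilayers. The reaction also releases iodine, which apparently destroys aryl radicals as it accumulates, so thickness peaks at intermediate flow. Residence time is volume divided by total flow, and a starting guess of 0.2 seconds means 45 µL/min per inlet. That optimum is poorly established, so I'll try 15, 45 and 135 for equal times and compare AFM steps at one channel position. Then I'll hold the best flow and extend the run to add thickness.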